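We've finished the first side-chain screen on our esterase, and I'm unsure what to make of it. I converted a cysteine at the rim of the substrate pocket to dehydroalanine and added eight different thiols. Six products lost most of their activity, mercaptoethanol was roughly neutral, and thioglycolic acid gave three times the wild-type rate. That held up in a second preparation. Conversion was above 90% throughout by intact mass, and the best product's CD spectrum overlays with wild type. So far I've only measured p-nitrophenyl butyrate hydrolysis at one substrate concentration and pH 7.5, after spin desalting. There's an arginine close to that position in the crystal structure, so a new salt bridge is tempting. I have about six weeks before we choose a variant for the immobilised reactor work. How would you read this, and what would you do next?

It looks like a real hit, but the salt bridge is unproven, and each product is probably an L/D mixture.

First, dialyse and reassay alongside mock-treated wild type and a protein-free reaction blank, since residual thiol cleaves p-nitrophenyl esters. Then measure kcat and Km at pH 6.5, 7.5 and 8.5, correcting for nitrophenol ionisation, and test your actual reactor substrate, because the gain may not transfer.

Order the Glu and Asp mutants now, as either would simplify scale-up. Both could lose the gain if it depends on the D epimer or a local rearrangement that CD misses, so budget for making the adduct at reactor scale and reassaying each batch. Compare the mutants, untreated and mock-treated, directly with the adduct, and keep the adduct if neither matches. Test the salt bridge by repeating the comparison with the arginine mutated to alanine.

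Immobilise the best two and wild type by week four, and choose on productivity and operational half-life.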